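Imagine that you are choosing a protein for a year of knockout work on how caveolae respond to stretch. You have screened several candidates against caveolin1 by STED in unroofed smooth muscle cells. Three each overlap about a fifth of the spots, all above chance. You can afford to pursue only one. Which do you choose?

Most people pick the best enrichment over controls, and that could buy you a year studying a clathrin protein. Caveolae often sit against clathrin coats, whose proteins can produce that same one-fifth overlap. Neither scrambling positions nor imaging a uniform membrane label exposes this.

So before ordering knockout reagents, image each candidate with caveolin1 and clathrin together. Go caveola by caveola, and favor the candidate that stays enriched away from clathrin. Begin around 100–150 nm from the coat's edge, and, because that boundary is unvalidated, check that moving it preserves your choice.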